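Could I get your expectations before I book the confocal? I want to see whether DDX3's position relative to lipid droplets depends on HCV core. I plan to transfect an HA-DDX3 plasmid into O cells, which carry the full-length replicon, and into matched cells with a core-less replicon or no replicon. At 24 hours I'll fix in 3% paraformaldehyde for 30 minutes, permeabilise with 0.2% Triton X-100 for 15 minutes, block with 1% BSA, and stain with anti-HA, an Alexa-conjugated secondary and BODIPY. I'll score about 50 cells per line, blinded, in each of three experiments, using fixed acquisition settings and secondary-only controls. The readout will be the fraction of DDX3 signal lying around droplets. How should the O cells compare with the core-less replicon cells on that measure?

I am really measuring anti-HA fluorescence within some distance of a BODIPY-stained object. Core coats lipid droplets and binds DDX3 through its N-terminal region, so there is a direct route for recruitment in O cells that the core-less replicon lacks.

If there were no recruitment at all, I would still find some diffuse cytoplasmic DDX3 beside droplets. Core can enlarge and cluster droplets, so that chance fraction could be higher in O cells. To explain the whole difference, the area around droplets would have to grow as much as the DDX3 fraction does. That could account for a small increase, but it would not create rings or puncta brighter than the neighbouring cytoplasm. I can check this in the same images by dividing the signal fraction by the fraction of cytoplasmic area scored.

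Could the preparation hide real recruitment? Triton can extract some droplet surface proteins and disturb the lipid, but it would have to remove most of the core-bound DDX3 to erase the contrast. After 30 minutes of crosslinking, I think some weakening is more likely than complete loss. Excess HA-DDX3 could similarly dilute the recruited fraction, so I would compare moderately expressing cells.

BODIPY could also masquerade as DDX3 if the channels overlap. With a far-red Alexa and sequential scanning, that should be negligible, and secondary-only samples stained with BODIPY would expose it.

I expect O cells to show a higher fraction of DDX3 around droplets, appearing as partial rings or adjacent puncta, often near the nucleus, with a substantial diffuse pool remaining. Core-less replicon cells should show mostly diffuse DDX3 and a lower, nonzero baseline close to that of cells without a replicon. I would go ahead and book the confocal.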